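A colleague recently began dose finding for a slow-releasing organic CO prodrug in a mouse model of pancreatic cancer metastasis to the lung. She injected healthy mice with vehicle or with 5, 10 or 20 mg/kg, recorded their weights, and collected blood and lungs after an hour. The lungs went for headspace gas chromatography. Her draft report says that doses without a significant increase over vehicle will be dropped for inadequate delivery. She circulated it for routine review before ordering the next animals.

Asking for more drug in the target organ is standard practice, but here it can eliminate a dose that works. The chromatograph cannot distinguish delivered CO from the much larger amount already in the lung, and ordinary differences between mice can cover a small, short-lived addition. By n = 16×(SD/difference)², detecting 1 pmol/mg with an SD of 1.5 would take about 36 mice per group. Even a detected increase would not demonstrate benefit.

The exclusion rule should be removed and replaced with a direct test of whether metastasis slows.

First, she should retain every tolerated dose. Carboxyhemoglobin belongs in the safety assessment, but it can stay low at effective doses.

Second, she should record her criterion before treating more animals. The lowest tolerated dose will advance if it convincingly reduces tumor growth by an amount she has defined as worthwhile.

Third, she should assign about six tumor-bearing mice to each dose and six to each matching CO-depleted product, and treat them for two to four weeks. Vehicle alone cannot separate the action of CO from that of the spent carrier. Schedules should run alongside each other at one weekly total, for example 5 mg/kg three times against 15 mg/kg once.

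Fourth, she should image every week and fit log(signal) = a + b×day + c×treatment + d×day×treatment through generalized estimating equations clustered by animal. The reduction is convincing when the entire 95% confidence interval for d falls below zero.

Finally, she should examine histology and a downstream marker, such as nuclear SP1 in metastases after repeated dosing. The marker is only corroboration and has not been validated in healthy tissue.

Her lung measurements can remain in the report as description. Knowledge of tissue CO after these prodrugs is sparse, and it does rise in some settings, so she can check whether it follows tumor response in hers before relying on it.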